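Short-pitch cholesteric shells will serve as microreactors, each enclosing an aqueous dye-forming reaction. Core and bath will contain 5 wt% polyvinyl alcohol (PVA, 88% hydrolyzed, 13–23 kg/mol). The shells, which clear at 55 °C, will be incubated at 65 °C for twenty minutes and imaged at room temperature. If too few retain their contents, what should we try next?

The container wall loses its order during incubation and recovers it before readout. A stabilizer can fail during such a recovery, conceivably because groups absorbed by the disordered liquid are shed again, leaving the surface exposed.

Here those would be PVA's acetates. With 80–89% grades at this concentration, shells can endure heating but burst seconds after cooling through clearing. You might blame leakage during incubation and try longer chains, which don't prevent the rupture. Grades of 98% or more do, while largely removing an anchoring change near clearing that you don't need.

1. Dissolve at least 98% hydrolyzed PVA at 90–95 °C, and let it cool.
2. Remake the shells with 5 wt% in core and bath.
3. Run a small sample with reactants present, filming from before cooling.
4. Count intact shells before and after, and only then consider changing the ramp.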